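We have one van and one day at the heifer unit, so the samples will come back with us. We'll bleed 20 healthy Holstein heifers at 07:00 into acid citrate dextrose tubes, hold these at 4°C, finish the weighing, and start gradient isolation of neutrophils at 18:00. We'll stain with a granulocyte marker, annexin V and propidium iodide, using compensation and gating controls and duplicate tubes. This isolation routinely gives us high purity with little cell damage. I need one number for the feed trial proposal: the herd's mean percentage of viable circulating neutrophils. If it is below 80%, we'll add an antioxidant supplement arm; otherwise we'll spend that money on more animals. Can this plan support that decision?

The number I need describes neutrophils in the circulation at 07:00. The number I would get describes cells that have spent eleven hours in a cold tube and then been recovered from a gradient, so I need to know whether these can stand in for each other.

At collection, I expect most neutrophils in a healthy heifer to be viable, because ageing and dying cells are cleared quickly. Citrate removes the calcium that annexin V needs, but washing into binding buffer restores it. Compensation and gating controls cover spillover, and duplicates cover pipetting variation.

Then comes the hold. Neutrophils are short-lived, and in the tube nothing clears those that begin to die. Cold slows apoptosis, but chilling and rewarming can themselves injure cells, and nothing here establishes what eleven hours does to them. Any cell that becomes annexin-positive along the way would be counted as having been nonviable in the heifer. If true viability were 95%, damage to just one in six of those cells would take me below 80%.

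Could the gentle isolation rescue this? It means little further damage is added, but it cannot undo storage injury. It also selects cells by density, which changes as they die. Damaged cells may end up in a discarded layer, clump or disintegrate, and so leave the denominator altogether. A pure, highly viable preparation could therefore come from a poor sample.

That gives me one bias downward and another upward, with no reason to think they cancel. Twenty animals and duplicate tubes would only make the biased mean more precise. A low result could buy an antioxidant arm to treat a storage artefact, and a high result would describe only the recovered cells.

Both problems can be reduced with one van and one day. The bleed does not have to precede the weighing, and the granulocyte marker, with scatter and autofluorescence to exclude eosinophils, lets me identify neutrophils without a gradient.

As written, the plan cannot support the decision. I will weigh first, bleed just before leaving, and stain whole blood on arrival, using gentle red-cell lysis and calcium-containing binding buffer. Beforehand, I will compare a few locally drawn bovine samples fresh and after the expected delay, checking both viability and absolute neutrophil counts, and apply the 80% rule only if both hold steady.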